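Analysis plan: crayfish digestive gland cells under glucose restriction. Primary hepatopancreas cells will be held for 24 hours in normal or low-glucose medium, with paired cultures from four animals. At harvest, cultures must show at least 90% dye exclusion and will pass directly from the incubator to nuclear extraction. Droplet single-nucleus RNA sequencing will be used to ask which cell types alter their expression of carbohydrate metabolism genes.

Dropping detergent simply because these cells come from a crustacean hepatopancreas would risk loading whole cells and reporting them as nuclei. Detergent is omitted for frozen shrimp hepatopancreas because thawing has already exposed the nuclei to damage. These cultures are harvested alive, and dye exclusion shows that their plasma membranes are intact. Standard lysis therefore applies.

Cells will be rinsed and suspended in cold salt-Tris buffer with 0.03% Tween-20, then held on ice with gentle pipetting. A spare culture will be used to fix the exposure, starting at five minutes and extending only while unlysed cells remain. Suspensions will be strained, diluted in wash containing RNase inhibitor and pelleted at 500 g for five minutes at 4°C. Only preparations showing free, smoothly outlined nuclei and little debris will be loaded.

After quality filtering and cell-type annotation, counts will be summed by culture within each cell type. The glucose effect will be tested with animal as a blocking factor, controlling the false discovery rate at 5%.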